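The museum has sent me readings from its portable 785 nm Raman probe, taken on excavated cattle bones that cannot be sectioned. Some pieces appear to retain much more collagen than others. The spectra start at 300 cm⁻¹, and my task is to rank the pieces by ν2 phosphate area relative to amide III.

Changing instruments won't remove the matrix shoulder at 380–410 cm⁻¹. Integration would count preserved collagen as apatite, and a baseline pinned there would shave off phosphate. I'll anchor at the ends of 375–500 cm⁻¹ and fit non-negative Gaussians: one held around 392 cm⁻¹, plus four width-capped phosphate curves seeded at 420, 430, 450 and 460 cm⁻¹. Only those four enter my sum. Performance at this probe's resolution is uncertain, so I'll vary the seeds. If the sum wanders, I'll integrate 410–460 cm⁻¹ above that baseline and flag the lingering bias.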